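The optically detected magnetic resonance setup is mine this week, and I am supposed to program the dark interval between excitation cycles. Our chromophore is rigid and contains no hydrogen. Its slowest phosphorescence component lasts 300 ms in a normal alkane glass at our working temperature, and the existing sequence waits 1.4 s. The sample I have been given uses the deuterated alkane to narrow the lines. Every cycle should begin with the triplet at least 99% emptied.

I cannot assume that 300 ms still applies. At barely three decays per second, losing a solvent contribution near one per second would matter, even for a molecule without hydrogens. I will provisionally allow 420 ms, although such estimates have sparse support and my system could differ. Using widely spaced flashes, I will record this sample's afterglow for 3 s and fit its slowest component. My dark interval will be at least 4.6 times that measured lifetime, perhaps 2 s. If doubling the wait changes the signal per cycle, I will lengthen it further.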